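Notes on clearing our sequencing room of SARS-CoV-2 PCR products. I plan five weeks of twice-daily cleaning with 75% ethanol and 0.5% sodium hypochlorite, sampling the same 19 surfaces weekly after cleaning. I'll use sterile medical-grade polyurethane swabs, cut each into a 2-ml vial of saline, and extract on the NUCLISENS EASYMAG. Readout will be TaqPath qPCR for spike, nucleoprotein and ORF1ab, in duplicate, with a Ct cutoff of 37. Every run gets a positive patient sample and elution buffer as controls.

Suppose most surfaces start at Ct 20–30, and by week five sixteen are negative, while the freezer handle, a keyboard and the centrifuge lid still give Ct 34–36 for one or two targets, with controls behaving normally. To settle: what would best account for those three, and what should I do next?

A fall from Ct 20–30 to about 35 is roughly 30-fold to 30,000-fold. At Ct 35 you have perhaps ten copies per reaction, so detecting only one or two targets is expected, especially as they lie on separate amplicons. If roughly 1–5% of the swab's material reaches each reaction, that means a few hundred to a thousand copies recovered. A microlitre of tiled PCR product can hold around a hundred million copies of each amplicon, so an invisible smear is ample.

Your elution buffer control does not test the swabs, saline or cutting tool. However, contamination from these should strike surfaces indiscriminately, whereas sixteen are negative and the three positives are all frequently touched and awkward to clean. Contaminated swabs are therefore unlikely, particularly if the same sites recur weekly.

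Could residual bleach be creating false negatives by destroying DNA in the vial? Roughly 10–50 µl in 2 ml would give 25–125 ppm, enough to matter if you swab wet surfaces. After rinsing and drying there should be much less, and extraction removes most inhibitors. A spiked swab from a cleaned surface would check this.

Seventy cleanings that each removed just half the DNA would eliminate any plausible starting load. What remains must therefore be sheltered or replenished. Ethanol does not destroy DNA, and a quick bleach wipe barely reaches seams or gaps between keys.

The best explanation is genuine residual amplicon in those recesses, possibly topped up by gloves or stored tubes. Replace or cover the keyboard, and give the handle and lid ten minutes of wet contact with fresh bleach or a compatible DNA-destroying cleaner, then rinse. Clean the rotor and product boxes too. Resample before and after cleaning, including a blank swab cut and extracted identically, until two or three consecutive weeks are negative. Rebound between cleanings would indicate a continuing source.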